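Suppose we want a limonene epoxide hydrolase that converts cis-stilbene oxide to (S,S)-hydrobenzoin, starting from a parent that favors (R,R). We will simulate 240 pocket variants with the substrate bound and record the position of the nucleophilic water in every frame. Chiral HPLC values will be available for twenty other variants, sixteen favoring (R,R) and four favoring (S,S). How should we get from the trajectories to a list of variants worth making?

Begin by predicting the twenty measured variants, and reject nothing until those predictions hold up. The need for this follows from how the two kinds of data arise.

The HPLC result reflects two competing rates. With ΔΔG‡ defined as the free energy of the (S,S) transition state minus that of the (R,R) one,

[R,R]/[S,S] = exp(ΔΔG‡/RT).

A trajectory instead supplies N(RR) and N(SS), the numbers of ground-state frames that look ready for each reaction, called near-attack conformations. Using N(RR)/N(SS) as the product ratio assumes that the simulated populations are right and that both kinds of pose react equally readily.

For this enzyme and substrate, counting gives the wrong enantiomer roughly half the time, and extra starting structures or longer trajectories don't repair it. Which assumption breaks is unsettled. The force field might misplace the substrate, or ring clashes and orbital alignment might act only at the transition state.

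The pass mark follows from the reference set. Always answering (R,R) scores 16/20 and finds no reversal. Counts must therefore exceed that score and recover both preferences.

If they don't, measure enantiomeric excess (ee), or approach the gap directly with density functional theory for a few variants:

1. Extract substrate, nucleophilic water, catalytic residues and pocket lining (319–354 atoms works). Set protonation, cap severed bonds and freeze boundary atoms.
2. Optimize the two transition states at B3LYP-D3(BJ)/6-31G(d,p).
3. For each, form E = E[6-311+G(2d,2p) single point] + zero-point energy + SMD solvation (dielectric constant 4), taking both corrections at the optimization level.
4. Assign the major product to the lower E.

The gap errs by around 5 kJ/mol, sometimes more. Since RT is about 2.5 kJ/mol, that shifts the ratio roughly sevenfold. Only the sign is usable, and weak selectivity makes even that unreliable. Support for the calculation is thin and confined to highly selective enzymes, so it must face the measured variants too.

Unless the counts pass, then, keep all 240 eligible and let measured ee choose the winner.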